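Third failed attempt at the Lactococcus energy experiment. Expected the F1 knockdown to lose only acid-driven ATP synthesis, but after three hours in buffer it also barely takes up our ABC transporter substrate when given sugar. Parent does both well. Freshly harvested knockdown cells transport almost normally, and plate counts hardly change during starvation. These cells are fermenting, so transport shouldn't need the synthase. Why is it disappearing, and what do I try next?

My best bet is that the starved knockdown cannot restart glycolysis because it has lost control of its internal pH. In fermenting Lactococcus, the synthase normally runs backwards, spending ATP to expel protons. Without enough of it, the cytoplasm can acidify, stalling glycolysis and cutting off the transporter's ATP. Any Fo left without F1 might also leak protons in. Fresh cells may have the reserves to cope, while plating gives starved cells many hours to recover.

The next candidate is depletion of PEP, which starved cells need to restart sugar uptake through the PTS, or loss of potassium and phosphate. Less likely, the transporter itself becomes inactive.

To separate these, compare both strains, fresh and starved, measuring ATP and lactate at 0, 2, 5 and 15 minutes after adding 20 mM glucose. Little lactate and low ATP mean glycolysis has stalled. In that case, don't subtract the knockdown's flat acid trace as background, since the cells may be unable to make ATP by any route. If both recover normally, look at the transporter, including direct inhibition by low internal pH.

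In the same run, split the starved cells for three uptake assays. Keep one in your usual buffer. Move another into 100 mM potassium phosphate at pH 7.2 with 2 mM magnesium sulfate, with and without about 1 µM nigericin, which brings internal pH close to external. Rescue by buffer alone suggests pH or ion loss, and further rescue by nigericin points to pH. Give the third 10 mM arginine, which supplies ATP without PEP and also raises pH. Rescue there shows that the transporter is intact, but failure means little unless arginine energises the parent, since some strains lack the pathway and glucose represses it.

If the buffer helps, use it for both starvation and uptake. If only arginine helps, suspect PEP depletion and give arginine before the sugar. If nothing works, try 15 minutes in glucose M17 with and without chloramphenicol to see whether recovery needs new protein.

As a fallback, sample every 30 minutes and use the shortest starvation that lowers ATP enough for the acid pulse while preserving transport and a normal ATP rise in a parallel glucose pulse. An Fo knockdown is a useful second control if it passes the same glucose check, though it may still respond to acid.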